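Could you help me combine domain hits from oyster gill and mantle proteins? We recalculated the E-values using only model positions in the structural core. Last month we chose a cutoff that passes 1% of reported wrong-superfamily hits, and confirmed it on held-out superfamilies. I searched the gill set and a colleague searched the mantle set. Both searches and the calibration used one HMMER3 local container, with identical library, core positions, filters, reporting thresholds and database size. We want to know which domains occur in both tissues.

Most people would concatenate the tables and apply the existing cutoff, and that is the right plan here.

A shared cutoff causes trouble when fold-critical E-values come from different programs. Wrong hits reported by HMMER3 local tend to look stronger after rescoring than those from HMMER2 glocal, so HMMER3 can need a threshold two or three orders of magnitude lower. Your two searches and your calibration all came from one configuration, which leaves no difference between programs to correct.

1. Join the tables, keeping a column for tissue.
2. Apply last month's cutoff to every row.
3. Count the proteins with an accepted hit to each model in each tissue, treating isoforms consistently.
4. List the shared models and those detected in only one set.

In your methods, describe the 1% as the fraction of reported negatives that passed in calibration. It does not tell readers what fraction of your accepted oyster hits are wrong. Revisit the cutoff if you later change the version, library, filters or reporting thresholds.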